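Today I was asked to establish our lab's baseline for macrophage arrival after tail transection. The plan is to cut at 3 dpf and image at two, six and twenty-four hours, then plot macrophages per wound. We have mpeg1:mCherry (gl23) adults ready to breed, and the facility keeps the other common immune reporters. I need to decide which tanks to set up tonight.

My first thought was gl23 alone, but it lights up some neutrophils too. Their recruitment peaks around six hours, so that point could come out about a third too high and distort my curve. Sharper images wouldn't help.

I'll therefore pair gl23 with mpx:GFP (i114) and record both channels. Wherever red and green uniformly fill the same cell in a slice, I'll log a neutrophil. Only red cells lacking cytoplasmic green go on the macrophage curve. That rough error rests on one lab's work, so I'll track the double-positive share at every timepoint.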